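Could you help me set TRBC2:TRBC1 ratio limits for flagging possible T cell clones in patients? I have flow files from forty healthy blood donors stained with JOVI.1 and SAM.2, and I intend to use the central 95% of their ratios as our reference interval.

Validate the dual stain first. SAM.2 can undercount TRBC2 relative to JX1.1, shifting your limits downward, and normalizing to single positives leaves the ratio unchanged. Laboratories get differing results, so inspect your own live CD3+TCRγδ− cells for two distinct clusters with at most about 3% double negatives. If they fail, restain with a reagent that separates better before setting limits. Counting TRBC1-negative cells as TRBC2+ is only a fallback for healthy samples with two clean peaks. Patients need both stains, since tumors can lack both chains and TRBC1 alone can produce misleading dim subsets without cancer.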